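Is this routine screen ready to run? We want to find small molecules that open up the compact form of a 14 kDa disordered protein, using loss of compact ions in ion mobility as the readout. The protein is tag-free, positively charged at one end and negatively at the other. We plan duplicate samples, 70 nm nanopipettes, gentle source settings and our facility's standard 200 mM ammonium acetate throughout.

Best answer: One component is both very concentrated and identical in every sample, so none of your comparisons can reveal what it does. Such ingredients often exert side effects simply because there is so much of them. In yeast culture, citrate-phosphate added to keep the pH neutral can itself cause a long wait before growth, though the reason is unknown.

Your ammonium acetate screens the attraction between the protein's ends. It will have opened many of the chains before any compound arrives, leaving less compact signal to lose. Real hits could then look weak or be missed, and duplicates would agree perfectly well.

So lower the buffer first. Volatile or not, added electrolyte pushes a protein compacted in this way towards higher charge and extended shapes. Use about 20 mM ammonium acetate, and don't add NaCl in the hope of tightening the ions, because expansion in solution outweighs the effect of adducts. Run untreated protein at 20 and 100 mM, combining all charge states by intensity. The lower concentration should show the larger compact fraction. Then screen at 20 mM, matching any salt from compound stocks in the controls.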